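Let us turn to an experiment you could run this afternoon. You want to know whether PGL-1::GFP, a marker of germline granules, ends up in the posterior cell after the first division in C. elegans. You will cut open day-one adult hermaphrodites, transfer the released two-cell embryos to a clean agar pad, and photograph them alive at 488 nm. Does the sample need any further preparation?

Think about when extra preparation pays. In intact day-one adult hermaphrodites, the gut's natural fluorescence obscures overlapping reporters. Brief fixation in 95°C water removes most of it, which helps whenever the reporter survives the heat.

Now look at what is on our pad. These embryos have two cells and no intestine, and the mother's gut was left behind at dissection. There is no gut background for heat to remove. So add a coverslip, focus through both cells, and score the granules in the living embryos, just as we planned.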